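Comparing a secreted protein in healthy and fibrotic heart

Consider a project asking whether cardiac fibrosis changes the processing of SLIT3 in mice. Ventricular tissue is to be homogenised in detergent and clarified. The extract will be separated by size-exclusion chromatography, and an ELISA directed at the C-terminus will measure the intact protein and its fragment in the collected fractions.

The conventional reading equates a small fragment peak with little cleavage. Yet a peak also depends on whether the fragment reaches the extract and is detected there. In certain Drosophila embryo extracts, full-length Slit and Slit-N blot readily while Slit-C rarely appears. Other laboratories see Slit-C without difficulty, and the discrepancy is unexplained. Whether heart SLIT3 has a similar problem must be checked in both healthy and fibrotic tissue.

The most valuable step is to blot the extracts with validated antibodies against each end. Examine the full lane, because fly Slit-C appears near 40 or 80 kDa and mouse sizes need not match. Verify candidate bands against Slit3-deficient material where available. An N-terminal fragment demonstrates cleavage but does not quantify it. If neither product appears, run a positive control.

When only the N-terminal product is visible, blot a hot-SDS extract of the pellet and the medium from dissociated tissue. Include medium from any cultures too, since tagged SLIT3-C can appear solely there in adipocyte progenitor culture. Concentrate with a cutoff far below 40 kDa, and routinely collect any fraction containing the fragment.

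If these are empty, a fly procedure may be worth adapting. About 75 embryos are dissociated in 500 µL of M3 medium with six loose-pestle Dounce strokes. The cells are pelleted, washed in PBS and incubated in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Following a seven-minute spin at 4,000 × g, the supernatant is blotted beside an untreated control. In some fly preparations this reveals a band near 40 kDa, at unknown yield. Also incubate soluble full-length protein with and without enzyme, and reject the digest if the enzyme creates the band there.

For the heart comparison, run the ELISA only on material shown to contain the fragment. If none does, report it as undetected and assess whether cleavage occurs from the N-terminal blot.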